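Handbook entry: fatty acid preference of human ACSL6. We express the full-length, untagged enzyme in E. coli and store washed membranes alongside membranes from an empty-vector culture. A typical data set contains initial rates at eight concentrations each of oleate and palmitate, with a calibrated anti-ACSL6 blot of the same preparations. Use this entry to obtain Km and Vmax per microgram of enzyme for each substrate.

1. Confirm how the protein ends. A short C-terminal tag can leave ACSL6 measurably active but about tenfold slower than an N-terminally tagged version, so any tag belongs at the N-terminus. Our enzyme is untagged, so proceed with the existing membranes.
2. Use rates with less than 20% substrate conversion, because depletion slows the reaction.
3. Confirm that Triton X-100 was near 0.1 mM and ATP within 1–20 mM, because an excess of either inhibits.
4. Add the blot signals near 70 and 140 kDa, because dimers survive mild SDS treatment.
5. Calculate (sample rate − empty-vector rate) / ACSL6 amount to remove host activity and allow for expression level.
6. Fit v = Vmax[S] / (Km + [S]) for each fatty acid. Report the values as fitted, since there is no tag effect to account for.
7. Read the construct details before comparing with a paper, because C-terminally tagged kinetics may not be native. Labs differ on that penalty, so test such a construct beside ours if the comparison matters.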